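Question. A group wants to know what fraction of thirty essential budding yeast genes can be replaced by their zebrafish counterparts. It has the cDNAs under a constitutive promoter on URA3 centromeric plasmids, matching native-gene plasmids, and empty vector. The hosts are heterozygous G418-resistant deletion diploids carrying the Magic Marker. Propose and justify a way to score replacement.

Model answer. A fraction depends as much on the negatives as on the positives. A quick screen that recognises only what rises well above background moves weak positives into the wrong group, and so biases the fraction downward.

Haploid-selection plating is the quick screen here, and used alone it could make zebrafish genes seem poorer substitutes than they are. It can miss around a third of real complementation, even by native genes, and background colonies probably conceal some partial rescue. Since the evidence is limited and inconsistent between laboratories, the group should check its own misses.

Plate every construct beside both controls, and accept clear excesses once plasmid dependence is confirmed. Dissect all the others with both controls, expecting fifteen or more genes to need it. Grow spores on nonselective medium for a week, starting with twenty tetrads and continuing until about fifteen wild-type spores carry the plasmid.

Count recurring small or third survivors as rescue if they are G418-resistant, uracil-independent and 5-FOA-sensitive. Score a negative only when none appears and the native gene rescues. Leave a gene unresolved if either control misbehaves, and report plating and dissection in separate columns.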